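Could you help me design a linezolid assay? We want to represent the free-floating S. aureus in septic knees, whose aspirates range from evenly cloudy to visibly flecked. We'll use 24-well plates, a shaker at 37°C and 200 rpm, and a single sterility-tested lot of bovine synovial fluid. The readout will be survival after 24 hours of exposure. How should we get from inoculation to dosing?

People usually fret about contaminated animal fluid, but your lot is tested. More consequential is that your real target takes several forms, which a culture passes through in succession. Interrupt such a progression at an arbitrary point, and you have selected one form without knowing which.

Infected joints can contain microscopic aggregates or visible clumps, and linezolid may perform differently against them. A single convenient dosing time could misrepresent some of your knees in either direction.

Let size tell you when to dose. From 10^5 CFU/ml, expect 5–30 µm aggregates near six hours and visible clumps near nine. This doesn't hold in all hands, so first image your isolate in those plates at intervals from one hour to ten. Treat one plate when most cells are in 5–30 µm aggregates without visible clumps, and a second when you can see clumps. Add an equal volume of double-strength linezolid in synovial fluid directly to the wells, and compare both sizes before drawing conclusions about septic knees.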